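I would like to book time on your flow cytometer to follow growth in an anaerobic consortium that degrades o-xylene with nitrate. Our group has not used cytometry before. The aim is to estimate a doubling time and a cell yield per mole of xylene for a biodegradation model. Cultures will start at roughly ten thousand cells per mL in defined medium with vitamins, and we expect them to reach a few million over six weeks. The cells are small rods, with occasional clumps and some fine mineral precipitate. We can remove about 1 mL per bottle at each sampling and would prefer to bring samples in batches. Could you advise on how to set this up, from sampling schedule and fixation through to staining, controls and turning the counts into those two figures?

Counting should work well, but total counts may not give you either figure. At this dilution, non-degraders can multiply and produce substantial nitrite before any xylene is used, probably on vitamins and trace organics. So measure xylene by headspace GC at every sampling, rather than calculating it from nitrite.

Use fixed samples, SYBR Green I staining and counting by measured volume or beads. Book a pilot session first with a grown culture, a dilution to 10,000 cells per mL and sterile medium, since your starting density will be close to background.

Run at least six live bottles, as lags can vary widely, plus spares for DNA. To check for background growth, include triplicate inoculated bottles without xylene and without vitamins, alongside sterile bottles with xylene. You expect about eight doublings, so sample at inoculation and twice weekly, mixing first and using flushed syringes.

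Fix 0.5 mL with filtered glutaraldehyde at 0.5% final for 15 to 30 minutes at 4 °C, flash-freeze and store at −80 °C. Use the remainder for nitrate and nitrite. Compare fresh and frozen counts in the pilot.

On the day, dilute as needed in filtered TE buffer, stain with 1:10,000 SYBR stock for 15 minutes in the dark, and run below about 1,000 events per second. Trigger on green fluorescence at 488 nm excitation and gate on green against red, using stained sterile medium and unstained culture to exclude minerals. Aim for at least 1,000 cell events. Clumps count as one, so try 0.01% Tween 80 with brief bath sonication and check by microscopy. If they persist, use filter counts or qPCR.

For doubling time, fit the natural log of counts against time over at least four exponential points per bottle, and divide 0.693 by the slope. Use only points where xylene is falling, and compare bottles by degradation stage rather than age. This describes the whole consortium. If background growth dominates, track the likely degraders by qPCR, or multiply their copy-number-corrected 16S fractions by total counts.

For yield, divide cells formed per bottle over that interval, less xylene-free growth, by moles of xylene consumed, allowing for headspace, sampling and sterile losses. If the controls grow nearly as much, use the increase in degraders instead. A few million small cells per mL may need only around 10 µM xylene, so check that your GC can resolve that change, and use PTFE-lined stoppers to limit sorption. If the model needs biomass, measure cell dimensions too, as assumed mass per cell can be out severalfold.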